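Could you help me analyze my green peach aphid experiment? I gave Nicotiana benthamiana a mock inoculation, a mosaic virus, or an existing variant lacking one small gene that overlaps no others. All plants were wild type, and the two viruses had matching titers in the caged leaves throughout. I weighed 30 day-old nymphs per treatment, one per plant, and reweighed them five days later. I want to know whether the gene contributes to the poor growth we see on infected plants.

You can answer that by comparing growth directly. These experiments become hard to interpret when a deletion virus accumulates poorly and a host mutation is used to restore its titer. That mutation can change the reason aphids grow badly, for instance from reluctance to feed to toxicity, while leaving their weights similar. Your viruses already reach matching titers in wild-type plants, so there is no altered background to account for.

For each nymph, calculate relative growth rate as (ln final weight − ln initial weight)/5. Fit an analysis of variance with treatment as the factor, adding a block term if you ran batches. With one nymph per plant, each value is an independent replicate.

First compare intact virus with mock to confirm the growth penalty. Then estimate the difference between deletion and intact virus, with a confidence interval. Faster growth with the deletion supports a contribution from the gene. A narrow interval around zero indicates little net contribution, whereas a wide one leaves the matter open. Report this as an effect on aphid growth. Feeding recordings and transfers to healthy plants are unnecessary for that claim.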